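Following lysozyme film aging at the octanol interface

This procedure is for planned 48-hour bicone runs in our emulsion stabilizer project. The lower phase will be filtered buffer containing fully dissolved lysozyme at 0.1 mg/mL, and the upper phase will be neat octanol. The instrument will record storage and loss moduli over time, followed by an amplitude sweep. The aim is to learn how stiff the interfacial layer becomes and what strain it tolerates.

A bicone reports whatever resists its motion at or very near the interface, whether or not that material is adsorbed. This matters when the upper oil carries dense particles. Hydrophobized silica, for example, settles from octanol over buffer and makes late readings ambiguous. Here the octanol carries nothing and the protein is dissolved in the lower phase, so nothing can fall onto the interface from the oil. The standard procedure applies, with no settling trial or early cutoff.

1. Saturate the octanol and protein-free buffer with each other, then separate them. This limits transfer between the phases during the run.

2. Clean the cup and bicone and perform the instrument's routine adjustments. Interfacial torques are small, and surface-active residues can alter them.

3. Measure octanol over protein-free buffer. This blank shows the smallest response you can distinguish from the liquids and instrument.

4. Load fresh protein solution, position the bicone edge at its surface, and add the octanol gently down the wall. Note the time, because film properties depend on age.

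5. Cover the cell and hold the temperature constant. Evaporation and thermal drift would otherwise disturb a long record.

6. Oscillate at a fixed frequency and a small strain within the linear range for 48 hours. Gentle deformation lets the layer develop without breaking it.

7. Keep the whole trace, even if the modulus is still increasing at the end. Adsorbed proteins commonly go on rearranging and associating for many hours.

8. Run the amplitude sweep last, because large strains damage the layer. Record where the storage modulus begins to fall.

9. Repeat with fresh interfaces to establish the spread. Interpret the increase above the blank as formation and aging of the protein film, and report its modulus and strain limit at the stated age.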